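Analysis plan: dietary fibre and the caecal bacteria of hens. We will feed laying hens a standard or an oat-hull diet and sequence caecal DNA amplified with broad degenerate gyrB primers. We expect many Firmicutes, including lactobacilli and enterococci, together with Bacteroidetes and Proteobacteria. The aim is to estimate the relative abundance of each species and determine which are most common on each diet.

The customary first step would be to discard reads lacking a gyrB match. However, such primers also amplify parE in Firmicutes. In several food-associated taxa it is the main product, so discarding it cuts their counts severalfold while leaving other taxa untouched. Gut species may show different shares, which we will measure.

All reads will first be assigned against gyrB and parE references labelled by gene and species. We will calculate parE / (gyrB + parE) per species, and use gyrB alone if this is uniformly negligible. Otherwise, abundance will be the species' reads from both genes divided by the sample's reads from both genes, without halving.

As the extra reads may or may not improve the estimates, pooled and gyrB-only proportions will each be multiplied by total bacterial load and compared with species-specific qPCR in hens from both diets. Some parE-rich taxa can stay low after pooling, and any remaining severalfold discrepancy will mark that taxon's abundance as unreliable.

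The diet comparison will use pooled counts unless their agreement with qPCR is poorer.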